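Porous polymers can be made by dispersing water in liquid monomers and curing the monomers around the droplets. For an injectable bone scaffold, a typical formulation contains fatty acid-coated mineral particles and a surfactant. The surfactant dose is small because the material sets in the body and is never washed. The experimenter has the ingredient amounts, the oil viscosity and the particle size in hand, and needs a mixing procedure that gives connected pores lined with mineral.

The order of addition can decide whether such a foam opens. Disperse the particles and initiator in the monomers, keeping the surfactant aside, diluted with an equal mass of monomer taken from the recipe. Divide the water into three portions and shake in the first two separately. Add the diluted surfactant, shake in the third portion, and cure. Shake by hand or on a slow reciprocating mixer, since a centrifugal mixer that handles surfactant emulsions may fail with particles.

Combining both stabilizers at the outset can prevent a stable emulsion, probably because surfactant changes how the particles are wetted. Waiting until all the water is incorporated preserves stability, but a small dose may then leave the pores closed. The intermediate timing is thought to work because most particles are already anchored, while the remaining water offers the surfactant fresh interface.

This explanation is unproven, and results differ among laboratories. For your own formulation, compare all three timings at one dose and examine fractured foams by electron microscopy for windows between pores.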